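Dear colleague,

To learn what forms the signalling protein Wnt3a takes, people spin culture medium and sort its contents by size. With heat-inactivated serum they find less Wnt attached to its carrier, probably because the carrier is damaged, and could easily think that form naturally scarce.

Similarly, membranes made from frozen cellular uptake vesicles can bind virus yet fail to fuse with it, possibly through faulty assembly. The virus then gets called inactive. Each time, a loss caused by temperature is read as biology. That brings me to your proposal.

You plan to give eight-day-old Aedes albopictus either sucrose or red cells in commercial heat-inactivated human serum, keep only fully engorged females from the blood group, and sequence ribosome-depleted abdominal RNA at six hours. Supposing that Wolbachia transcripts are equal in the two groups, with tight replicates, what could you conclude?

You would be interpreting an absence after heating the stimulus, and heat takes away vulnerable activities equally in every replicate. Your serum is the counterpart of those vesicles, and Wolbachia, like the virus, would be wrongly judged unresponsive.

You could conclude only that there was no detectable change after a meal containing heat-inactivated serum. Inactivation is a treatment: in the one population for which there is evidence, it removes the six-hour Wolbachia rise and alters hundreds of host genes. To speak about blood, obtain untreated serum and heat half yourself, at 56°C for 30 minutes. Feed both halves 1:1 with identical washed cells, beside sucrose, and rest your claim on the unheated group.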